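A microscopist counting fluorescent silica nanoparticles in a cell naturally assumes that each bright spot is one particle. Yet even at super-resolution, several small particles can sit within one spot. The tally then falls short of the number that entered the cell, however sharp the image looks.

A sequencer makes a similar assumption about a clone of environmental DNA. One circle can hold two unrelated inserts and two copies of the cloning vector. Short-read assembly merges the identical copies, and the whole passes for one insert in one vector. The mechanisms differ, but both methods record several things as one.

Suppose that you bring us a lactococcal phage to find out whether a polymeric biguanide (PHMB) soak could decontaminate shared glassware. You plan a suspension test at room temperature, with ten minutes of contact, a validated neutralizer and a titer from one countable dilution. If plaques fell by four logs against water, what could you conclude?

Your readout also scores objects without seeing inside them, so anything that gathers individuals together lowers the score. A plaque is your bright spot: one phage can start it, and so can a hundred stuck together. Clumps of that size would supply two of your four logs, and you might approve a soak that leaves a hundred times more infectious phage than you thought.

PHMB can clump intact phages, so you could conclude only that this dilution gave fewer plaques. Neutralizer validation doesn't help, because that control never exposes phage to active sanitizer.

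We ask you to sample before addition and at 2, 10, 20 and 30 minutes, diluting immediately 50-fold into neutralizer, in three independent trials. Plate consecutive tenfold dilutions and calculate each titer separately. If dilutions repeatedly disagree, or titers rebound beyond the water control's scatter, report inactivation as not quantifiable, with aggregation suspected. If they behave, report a reduction in plaque-forming units, and book electron microscopy before calling it kill, since stable clumps could pass both checks.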